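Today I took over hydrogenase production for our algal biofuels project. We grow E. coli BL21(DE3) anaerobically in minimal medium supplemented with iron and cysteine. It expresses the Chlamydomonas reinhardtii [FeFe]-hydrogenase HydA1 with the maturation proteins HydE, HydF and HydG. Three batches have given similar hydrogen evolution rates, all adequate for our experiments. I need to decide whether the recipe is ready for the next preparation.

A hydrogenase in BL21 on minimal medium makes me think about nickel supply. That matters for [NiFe] enzymes, because this host imports the metal poorly and HypA and HypB must deliver it to each active site. Labs find different best doses for those enzymes, so with one of them I would check a range from 1 to at least 100 µM in my own strain.

HydA1, however, is an [FeFe] enzyme. Its active site contains no nickel, and HydE, HydF and HydG need none to build it. Poor nickel uptake therefore cannot limit its maturation, and a nickel series would answer no useful question.

I will keep the existing recipe, including the iron and cysteine. As usual, I will harvest and lyse without oxygen, then measure hydrogen evolution from dithionite-reduced methyl viologen alongside a blank without enzyme. Dividing µmol of hydrogen per minute by mg of protein gives the specific activity. If that falls within the range of the earlier batches, the preparation is ready to use.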